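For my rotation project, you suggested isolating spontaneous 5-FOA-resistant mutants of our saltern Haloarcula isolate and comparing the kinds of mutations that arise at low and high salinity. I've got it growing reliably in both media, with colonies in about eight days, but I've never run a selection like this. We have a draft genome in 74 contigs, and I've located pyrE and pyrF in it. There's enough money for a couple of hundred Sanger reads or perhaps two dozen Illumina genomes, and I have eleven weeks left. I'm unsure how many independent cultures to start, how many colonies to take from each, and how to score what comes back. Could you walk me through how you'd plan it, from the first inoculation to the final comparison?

I'd start 50 independent cultures per salinity, aim to analyse one mutant from each of 40, and use PCR followed by Sanger. Colonies from one culture may be siblings, so extra picks add little. Forty per group will reveal large shifts, such as 20% versus 50% insertions.

- In weeks 1 and 2, pilot the selection at both salinities, trying about 50, 150 and 300 µg/ml 5-FOA with 50 µg/ml uracil and several cell densities. Add 5-FOA after cooling the agar to about 60°C. Meanwhile, test primers spanning each gene and its promoter.
- In weeks 3 and 4, inoculate 1 to 2 ml cultures with about 1,000 cells each, making pre-existing mutants unlikely. Include uracil so new mutants survive, and grow both sets to similar densities.
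- In weeks 5 and 6, plate enough for 10 to 50 colonies. Use the same plate salinity for both sets if the pilot shows both survive the transfer, and take viable counts from five cultures per set.
- In weeks 7 and 8, restreak the colony nearest a premarked spot on 5-FOA. This avoids size bias and helps purify the allele, since haloarchaea are polyploid.
- In weeks 9 and 10, lyse cells in water and amplify both genes, allowing extension time for an extra 2 kb. Sequence enlarged products from one end. For the rest, sequence pyrE first, then pyrF if pyrE is clean. Expect 120 to 180 reads.

Use week 11 for repeats and analysis. Score each mutant as a substitution, small indel, larger deletion, mobile element insertion or unresolved. Repeated PCR failure with a working control suggests a deletion or rearrangement, so keep those mutants in the tally.

Choose your main comparison beforehand, such as insertions versus everything else, and use Fisher's exact test, reporting proportions with confidence intervals. Report mutant frequencies too, but cautiously, because polyploidy delays the appearance of resistance.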